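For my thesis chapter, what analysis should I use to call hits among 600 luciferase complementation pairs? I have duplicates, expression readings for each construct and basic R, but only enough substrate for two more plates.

I'd score each pair by how much brighter it is than expected for its bait and prey, using median polish on log signals.

- Take log2 of the counts, correct plate differences using shared controls, and average the duplicates, flagging any that differ more than twofold.
- Arrange a bait by prey matrix, keeping tag orientations separate, and run `r <- medpolish(m, na.rm=TRUE)$residuals`.
- Calculate `z <- (r - median(r, na.rm=TRUE)) / mad(r, na.rm=TRUE)`.
- Start with z above 3, requiring both duplicates to be elevated, and check where known positives and negatives fall.
- Use expression readings to mark negatives from barely expressed constructs as inconclusive. Dividing by bait times prey expression tends to inflate those constructs, because background can rise less than proportionally with that product.

This assumes most partners in each row and column don't bind, so inspect uniformly bright ones for real hubs. If your matrix is sparse or rich in interactions, instead regress log signal on the log expression product with `MASS::rlm`, and score each pair by its distance above the line. Fit to a few dozen presumed nonbinding pairs spanning your expression range, so real interactions don't pull the line up.

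Spend both plates on confirmation, running the same pairs from two independent preparations. A 96-well plate holds 22 candidates, six expression-matched negatives, three positives and a blank in triplicate. Include some borderline candidates, and fix your pass criterion beforehand.

In the chapter, distinguish screen candidates from confirmed hits, and show how the list changes at cutoffs of 2.5, 3 and 4.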